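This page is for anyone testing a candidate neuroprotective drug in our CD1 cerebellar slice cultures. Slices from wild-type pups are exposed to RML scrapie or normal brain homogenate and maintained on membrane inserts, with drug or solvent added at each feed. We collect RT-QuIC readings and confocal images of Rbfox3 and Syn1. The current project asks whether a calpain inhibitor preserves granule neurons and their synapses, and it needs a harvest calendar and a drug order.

1. Reserve 24 weeks of incubator space. Wild-type slices degenerate about as slowly as the mice do, so doubling the six-week endpoint for overexpressing tissue finishes two to three months early.

2. Harvest every 28 days through day 168, placing most replicates on days 140 and 168. Make the last harvest primary, because loss only becomes measurable at about 20 weeks.

3. Order drug for 72 mL of medium per insert, plus overage, and culture a reserve batch. This covers three 1 mL feeds a week. Good slices last the distance, but poor ones may not.

4. Carry on when seeding activity flattens, at about 11 weeks. Detectable damage trails that plateau by roughly nine to ten weeks.

5. Average each marker's stained area over three granule-layer fields per slice. Require a deficit in infected solvent controls against age-matched mocks, since a run without damage cannot test protection.

6. Finish sooner only if a local pilot shows earlier loss. These dates are thinly supported and apply only to this tissue, genotype and strain.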